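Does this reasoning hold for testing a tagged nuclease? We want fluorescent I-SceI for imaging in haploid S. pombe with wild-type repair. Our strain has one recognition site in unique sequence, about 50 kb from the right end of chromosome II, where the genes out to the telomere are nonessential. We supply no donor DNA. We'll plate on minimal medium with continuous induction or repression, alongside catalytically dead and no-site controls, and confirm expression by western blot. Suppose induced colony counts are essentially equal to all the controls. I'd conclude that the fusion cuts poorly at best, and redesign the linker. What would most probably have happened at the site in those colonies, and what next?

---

What does a colony count measure? It measures whether a plated cell leaves any growing descendants. It reports cutting only if cutting usually kills the whole lineage. Would it here?

Could the tag impair the enzyme? Certainly, and a western blot would not show activity or nuclear entry. But I need to ask what an active enzyme would look like. Precise rejoining restores the site, and repair from an uncut sister does too. Continuous induction should then cut it again. Mutagenic joining can destroy the site, but it is inefficient in growing fission yeast. I doubt that small indels alone would explain full survival.

What else does the site's position allow? Everything beyond it is dispensable. A cell can lose that fragment and live, provided it caps the broken chromosome. It could add a new telomere or acquire another end by recombination. Related subtelomeric sequences offer possible partners if resection exposes suitable homology. Either route removes the site and ends the cutting, without supplied donor DNA.

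Must that rescue be efficient in every cell? No. The medium also controls timing. If this is an nmt promoter, induction takes many hours after thiamine removal. Each plated cell can divide several times first, and one surviving descendant is enough to make a colony. Your controls would all look the same in that case.

So the reasoning does not hold. If the fusion is active, I expect the colonies most probably lost the site and the distal arm, then acquired a new chromosome end. I am confident that equal counts cannot establish poor cutting. I am only moderately sure of the repair route.

I would keep the linker for now. Test induced colonies by PCR across the site and at a unique distal marker, with an internal control, and sequence any retained sites. Also measure cleavage directly by Southern blot or qPCR during an induction time course. Redesign only if the site stays intact and little cleavage appears.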